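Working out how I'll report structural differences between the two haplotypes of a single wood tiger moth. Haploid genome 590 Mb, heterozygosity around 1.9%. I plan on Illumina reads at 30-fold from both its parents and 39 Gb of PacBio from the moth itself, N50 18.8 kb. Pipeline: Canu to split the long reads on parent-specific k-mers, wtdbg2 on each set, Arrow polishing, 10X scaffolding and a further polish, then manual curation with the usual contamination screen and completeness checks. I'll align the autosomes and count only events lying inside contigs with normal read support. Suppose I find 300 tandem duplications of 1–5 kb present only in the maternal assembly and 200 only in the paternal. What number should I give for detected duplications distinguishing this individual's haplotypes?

The first step that could manufacture a duplication is read binning, since a misassigned read might place both alleles in one assembly. At 1.9% heterozygosity, however, a long read covers hundreds of haplotype differences, and 30-fold parental data should supply many diagnostic k-mers despite PacBio errors. Misassignment should be rare. Moreover, a false copy would need consistent misassembly and would tend to show reduced depth and no reads spanning its junction, failing the support filter.

Assembly could instead collapse real copies. Here, 39 Gb gives roughly 33-fold coverage per haplotype, and reads with an 18.8 kb N50 can span a two-copy array of 2–10 kb with its flanks. Collapse should mainly affect longer arrays, limiting completeness more than the supported calls.

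The later steps add little risk. Scaffolding errors lie at joins, which are excluded, while short-read polishing can blur small allelic differences but is very unlikely to create kilobase copies.

The two sets are distinct differences and should be added. The number to report is 500 detected autosomal tandem duplications of 1–5 kb distinguishing the haplotypes, comprising 300 with the extra copy on the maternal haplotype and 200 on the paternal.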